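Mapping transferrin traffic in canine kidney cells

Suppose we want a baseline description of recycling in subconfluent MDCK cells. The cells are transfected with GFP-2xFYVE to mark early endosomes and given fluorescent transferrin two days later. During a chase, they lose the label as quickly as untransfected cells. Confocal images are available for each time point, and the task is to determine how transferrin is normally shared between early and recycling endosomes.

First establish that the marked cells still have a pericentriolar recycling compartment. Expressed 2xFYVE sequesters PI3P, which early endosomes need to supply that compartment, and so it can act like a Vps34 inhibitor. Rab11a scatters into peripheral puncta while transferrin collects in enlarged Rab5 endosomes. The chase misses this because transferrin still exits at its usual rate, apparently straight from early endosomes. Dim cells can lose central transferrin accumulation too.

1. Prepare cultures expressing the probe, GFP alone, or the non-binding double C215S probe. Include untransfected neighbours in the analysis. All three controls should keep a central Rab11a cluster.
2. Load labelled transferrin for 45 minutes and fix. Stain Rab11a and γ-tubulin, with Rab5 on parallel coverslips.
3. Acquire whole-cell confocal stacks, because the cluster may lie under the nucleus in about one cell in five.
4. Draw a 90-degree juxtanuclear sector facing the centrosome and extending half a nuclear diameter. Define a subnuclear zone, and treat the remainder as periphery. Divide the background-corrected Rab11a signal in each zone by the cell total. Expect roughly half to be juxtanuclear normally, but let your controls set the baseline.
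5. Calculate three-dimensional Manders overlap as transferrin intensity in Rab11a-positive voxels divided by total transferrin intensity. Repeat for Rab5.
6. Plot zone fractions and overlaps against probe intensity to see whether any expression level matches the controls.
7. Test PI3P dependence by giving untransfected cells 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should disperse, returning within about 30 minutes of washout. SAR405 also disperses it, but wortmannin and LY294002 may not.

Evidence for the probe effect is mainly qualitative and comes from Balb 3T3 fibroblasts, so MDCK cells need this check. Take the baseline distribution itself from probe-free cells, marking early endosomes with endogenous EEA1 after fixation.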